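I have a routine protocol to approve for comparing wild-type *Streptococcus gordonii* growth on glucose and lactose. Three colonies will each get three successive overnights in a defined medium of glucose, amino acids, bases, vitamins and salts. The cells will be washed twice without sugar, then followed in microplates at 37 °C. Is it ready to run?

Glucose carryover is the obvious objection, and the washes deal with it.

I'm less happy about so much growth in taxing conditions before anyone looks. Preparatory growth favours whichever variants suffer least. Phage-defence plasmids can emerge broken from an ordinary cloning strain, possibly because intact copies harm it.

My three overnights could be just such a filter, leaving me to report a mutant's better growth as wild type. In *S. agalactiae*, one to three defined-medium cultures can enrich mutants of FabT, the fatty acid synthesis repressor. I can only suspect it in *S. gordonii*.

I'll revise the protocol first: one Todd Hewitt overnight, regrowth to OD600 0.4, the two washes, then straight into test medium at 0.05. I'll sequence *fabT* from whole inocula and endpoints. The original preculture can return if triplicates sequence as wild type after one and three passages in both media.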